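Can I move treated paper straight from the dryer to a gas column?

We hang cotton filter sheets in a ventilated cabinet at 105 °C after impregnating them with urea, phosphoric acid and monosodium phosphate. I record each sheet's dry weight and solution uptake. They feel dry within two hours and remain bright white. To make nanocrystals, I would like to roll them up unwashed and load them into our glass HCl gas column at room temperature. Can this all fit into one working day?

Plan on two to three days in the cabinet. Hanging sheets shed water quickly, but the urea must also decompose, which is slow below its melting point. If that cure is incomplete, even bright white paper can go black within moments of meeting HCl gas, and the damage cannot be washed out. Using a column does nothing to remove the residues that appear to cause it.

1. Check that the loading is near 1:0.5:0.5:4.7 in moles of anhydroglucose, phosphoric acid, monosodium phosphate and urea. From solution uptake and composition, calculate each sheet's urea mass, U, and total dry solids, S. Include the paper in S and exclude hydration water.

2. Allow about 72 hours at 105 °C. A hotter cabinet works faster but damages more cellulose.

3. Weigh marked sheets at intervals and graph mass/S. After drying, expect a linear fall and then a slower loss as urea's labile products break down. Wait until this tail has almost flattened, a little above 1 − U/S, or about one half. This is the decisive step. Slight surface browning is acceptable, but heating indefinitely drives off ammonia and makes the paper acidic and browner.

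4. Blend the sheets and leave the material in room air to gain about 6% moisture. Try a little in the column. Blackening means the remainder needs more curing.

5. Provided the column is rated for it and vents through a scrubber, apply about 1.1 bar HCl for four hours. Budget for 0.17–0.30 g retained per gram of cellulose, since phosphate takes up acid. Any tint should deepen only slightly.

6. Purge, suspend in water and adjust to pH 6.5. If you plan to titrate, exchange out ammonium with 1 M HCl. Wash until conductivity is under 50 µS/cm, then microfluidize. Confirm titrated charge against elemental analysis, as the endpoints can be indistinct.

The schedule rests on a single formulation, and no safe residue threshold is established. Thin sheets may finish at a different time, so follow their weights.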